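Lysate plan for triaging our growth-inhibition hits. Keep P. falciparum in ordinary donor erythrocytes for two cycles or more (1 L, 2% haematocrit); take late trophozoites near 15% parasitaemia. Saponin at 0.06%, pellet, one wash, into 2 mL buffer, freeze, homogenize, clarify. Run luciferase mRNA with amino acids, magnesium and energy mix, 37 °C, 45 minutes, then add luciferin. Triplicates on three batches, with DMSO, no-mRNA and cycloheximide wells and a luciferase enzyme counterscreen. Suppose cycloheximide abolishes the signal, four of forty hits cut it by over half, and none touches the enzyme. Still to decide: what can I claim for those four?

Your claim depends first on whose ribosomes are making the luciferase, since cycloheximide would stop human and parasite ones alike. Reticulocytes are the obvious host source, so it is worth counting them. Your culture holds 20 mL of packed cells, roughly 2 × 10¹¹ erythrocytes, giving about 3 × 10¹⁰ parasites. Fresh donor blood is around 1% reticulocytes, or 2 × 10⁹ cells, so ribosome-rich trophozoites outnumber them about fifteen to one even if none is lost.

Most will be lost, however. Circulating reticulocytes are already shedding their ribosomes and mature within a day or two at 37 °C, while your two cycles take about four days. Saponin then opens the host membranes, and the released ribosomes stay in the supernatant when you pellet the parasites. Even one wash should remove roughly 90% or more of that soluble material. Allowing a rough tenfold loss at each of maturation and lysis leaves less than one reticulocyte's contents per thousand parasites. To explain a drop of over half, host ribosomes would have to supply most of the signal, which is implausible at that ratio.

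The other risk is reading too much into reduced light output. Your counterscreen deals with direct luciferase inhibition, but making active reporter also needs intact mRNA, charged tRNAs, energy regeneration and folding. A synthetase inhibitor, for example, could look just like a ribosome inhibitor. That limits how precisely you can name the target, without undermining the triage.

You can claim that the four inhibit reporter translation in P. falciparum lysate by more than half at the tested concentration, without inhibiting luciferase itself. They are good candidate parasite translation inhibitors. Claiming ribosome binding, selectivity over human translation, or that this is how they stop growth would take further work. I would next compare their dose responses with growth inhibition and with a mammalian lysate, then check protein synthesis in intact parasites.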